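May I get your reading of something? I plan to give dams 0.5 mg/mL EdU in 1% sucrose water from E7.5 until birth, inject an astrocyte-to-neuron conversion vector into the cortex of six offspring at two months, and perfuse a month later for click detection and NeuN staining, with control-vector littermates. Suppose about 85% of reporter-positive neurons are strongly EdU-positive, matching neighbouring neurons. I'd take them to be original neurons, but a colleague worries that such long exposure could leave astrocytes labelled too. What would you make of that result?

Your colleague is right that the ancestors of astrocytes will take up EdU, since radial glia divide throughout the exposure. What matters is how much remains. Cortical neurons are born before birth and stop dividing, so they keep their label. Most cortical astrocytes arise through further divisions during the first postnatal weeks, after EdU is withdrawn, and free EdU clears quickly. Roughly three to five divisions would leave an eighth to a thirty-second of the starting signal. Starting exposure earlier cannot offset this, because it is the divisions after withdrawal that dilute the label.

Some astrocytes that stop dividing early may remain bright, and sensitive click detection may reveal faint or speckled label in others. To explain your result, though, nearly all the converting astrocytes would have to be as bright as neurons, and labelled at the same frequency. That is unlikely. You can check directly by scoring Sox9-positive nuclei in the control-vector littermates with the same exposure and intensity threshold.

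I would read the result as you do: the reporter-positive neurons are predominantly original neurons, most likely expressing the reporter because the vector is not confined to astrocytes. Substantial conversion would pull their strongly labelled fraction below that of their neighbours. For example, if a third came from dim astrocytes, you would see about 57% instead of 85%. The unlabelled 15% are not evidence of conversion, since neighbouring neurons show the same fraction, although a small converted minority cannot be excluded.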